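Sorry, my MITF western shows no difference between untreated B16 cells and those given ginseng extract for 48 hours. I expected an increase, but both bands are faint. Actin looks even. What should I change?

I'd change the timing first. MITF often rises within a few hours of stimulation and can be back to baseline by 48 hours, when tyrosinase and melanin are the better readouts. Your bands also need to be stronger before you can compare them.

1. Run a time course. Harvest at 0, 2, 4, 8 and 24 hours with matched vehicle controls, keeping cells below about 80% confluence. Include 100 nM αMSH or 10 µM forskolin for about 4 hours as a positive control.

2. Improve the extraction. MITF is nuclear, so mild lysis can leave it in the pellet while actin looks fine. Use cold RIPA with protease and phosphatase inhibitors and sonicate before spinning, or lyse directly in hot SDS buffer.

3. Strengthen the detection. Load 30 to 40 µg, incubate overnight at 4 °C with a primary validated for mouse MITF, and use a more sensitive substrate. Expect a doublet at roughly 55 to 65 kDa, and quantify both bands together, since phosphorylation shifts signal between them.

The positive control will tell you where the problem lies. If it is faint too, suspect the extraction or antibody, and try a nuclear extract or another antibody. If it is strong and ginseng stays flat throughout, the extract probably doesn't raise MITF on its own at that dose. That is plausible, as several ginseng preparations and ginsenosides reduce melanogenesis.

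If you have lysate left, probe it for tyrosinase now, and measure melanin at 48 to 72 hours in the next run to confirm the direction of the effect. Should the western remain difficult, use qPCR for Mitf at 1 to 4 hours and Tyr at 24 hours. If everything stays flat, a longer shot is that the extract only amplifies the αMSH that keratinocytes supply in skin. To check, add it with a dose of αMSH too low to act alone (try 0.2 nM), and compare Mitf and Tyr transcripts at 72 hours with that dose by itself.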